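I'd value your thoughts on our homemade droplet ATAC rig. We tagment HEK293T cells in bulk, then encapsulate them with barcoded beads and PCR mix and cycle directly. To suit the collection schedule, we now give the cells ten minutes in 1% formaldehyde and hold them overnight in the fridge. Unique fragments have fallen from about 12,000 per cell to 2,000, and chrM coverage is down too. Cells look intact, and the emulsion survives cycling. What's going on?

My best bet is that crosslinks are trapping tagmented DNA inside the cells. Heat alone releases it from fresh cells, but your workflow has no step to reverse fixation. Losing both nuclear and mitochondrial fragments fits that. Next I'd suspect poorer tagmentation, because fixed cells are harder to permeabilize. Both get worse if residual formaldehyde keeps working overnight, so quench with 125 mM glycine for five minutes and wash twice before storage.

You can separate these without the rig. Tagment fresh, just-fixed and fixed-overnight cells, then split each into two aliquots of about 5,000. Put one straight into your droplet PCR mix. Give the other 0.2% SDS and 0.2 mg/mL proteinase K at 65°C for four hours to overnight, then column purify. Compare equal cell equivalents by library qPCR, using the fresh pair to control for purification. Your sixfold loss is roughly two to three cycles.

If digestion closes the gap, release is the problem. Try methanol, which fixes without crosslinking: ten minutes on ice in precooled absolute methanol, then a cold PBS wash before permeabilizing. It suits DNBelab C4, which also runs PCR in droplets, but may not transfer to your rig or tolerate the overnight hold, so check it in the same qPCR with and without storage.

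Alongside it, try 0.1% and 0.25% formaldehyde, with and without a 30 to 60 minute hold at 65°C after encapsulation. Heat alone gives only partial reversal, and you'll need to check that the polymerase and emulsion tolerate it. Keep the five minute 72°C gap fill ahead of any denaturation, with a polymerase that is active at that point. Proteinase K is more thorough, but you'd have to inactivate it and add PCR mix afterwards by merging or picoinjection. Reversing in bulk would lose cell identity.

If both fixed samples stay poor after digestion, permeabilize with 0.1% NP-40 for three to five minutes on ice and try doubling the Tn5. If only the overnight sample is poor, the hold is to blame.

The simplest fallback is to cryopreserve live cells in 10% DMSO at collection and run your original protocol when convenient. If you need per-cell mitochondrial genotypes, fix lightly after thawing. With either fixative, check a human and mouse mix, since weaker fixation lets more mtDNA move between cells.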